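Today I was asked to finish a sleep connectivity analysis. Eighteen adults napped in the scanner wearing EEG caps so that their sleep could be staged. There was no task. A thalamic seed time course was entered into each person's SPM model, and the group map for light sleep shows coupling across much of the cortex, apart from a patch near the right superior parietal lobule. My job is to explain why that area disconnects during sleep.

Before explaining a disconnection, I need to know that connectivity was estimated there. The sleep-staging equipment, most likely its cables, could have darkened the images. A seed model in SPM uses the same default mask as a task model, so a voxel must exceed 80% of the global mean in every volume. It must also survive in every sleeper to reach the group map. Loosening the p-value or averaging the existing contrasts would recover nothing that was excluded.

My first and most important job is therefore to lay the group mask and all eighteen individual masks over the anatomy and calculate how much of the parietal region each contains. I will also look through the mean functional images for shadows that match the gaps and the cable path. If coverage and brightness are intact, no correction is needed.

If I find excluded cortex that still carries signal, I will work on the normalised, smoothed data.

1. I will compute each sleeper's mean image, M.
2. I will average those images into a grand mean, G.
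3. I will form C = G / M voxel by voxel, leaving out near-zero denominators.
4. I will multiply each of that sleeper's volumes by C.
5. I will re-estimate the seed models and group model, then inspect the new masks.

This only brings people to the group average, so a shadow they all share will remain. For persistent gaps, I can lower the intensity threshold and provide an explicit brain mask.

Support for rescaling is slim, so I will regress parietal connectivity on regional attenuation, 1 − M / G. A slope would suggest continuing contamination, while its absence in eighteen people would be only mildly reassuring. Noise gets scaled along with signal, so I also need to compare temporal signal-to-noise with the matching left region. If the patch has no usable signal, I will write that its connectivity could not be assessed.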